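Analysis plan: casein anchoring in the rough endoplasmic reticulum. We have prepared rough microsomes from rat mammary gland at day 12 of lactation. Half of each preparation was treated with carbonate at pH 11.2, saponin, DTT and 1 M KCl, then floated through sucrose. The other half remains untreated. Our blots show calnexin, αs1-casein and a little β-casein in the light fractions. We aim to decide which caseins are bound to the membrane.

These microsomes are filled with aggregation-prone casein. Carbonate leaves some of their luminal protein behind despite the additives, and this residue can float, so the existing blots may overstate binding.

Assignments will therefore rest on extracting untreated material under conditions that open vesicles and dissociate casein micelles. At 4°C with protease inhibitors, we will incubate 100 µg of protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Membranes will be pelleted (110,000 g, one hour), washed, and floated from 60% sucrose through 40% and 10% layers (35,000 g, 15 hours).

We will blot the supernatant, fractions and pellet beside an unpermeabilised control. A floating casein will count as membrane-associated only if calnexin floats and essentially all protein disulfide isomerase, a soluble luminal marker, is released. We expect β-casein to clear and some αs1-casein to stay. Because the evidence favouring this buffer is qualitative, we will check these markers in every preparation.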